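A spin at 16,000×g pellets most of a permeabilised cell's endoplasmic reticulum but leaves tiny transport vesicles afloat. Proteins sealed inside them then get reported as free in the cytosol. A much harder spin removes the vesicles and shows how much protein was really free.

Simulators of membranes meet a similar ambiguity. Calcium ions gripping a lipid can sit at the same depth as ions still wrapped in water, so models with very different binding give similar depth profiles. Counting direct contacts separates them. In both cases, sharing a location passes for sharing a state.

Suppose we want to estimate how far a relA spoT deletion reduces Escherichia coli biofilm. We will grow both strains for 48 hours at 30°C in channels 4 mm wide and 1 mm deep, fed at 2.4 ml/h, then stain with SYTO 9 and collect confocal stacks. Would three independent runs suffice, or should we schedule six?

Here too, location is standing in for state, and bystanders will join the total. The flow exerts only about 1 mPa, leaving settled cells beside attached ones, like vesicles in the supernatant. A severely defective mutant can thus look only partly defective, and six runs would merely measure the wrong value more precisely.

Unlike a simulation, a stack cannot list contacts, so attachment needs a physical test. Schedule spare wild-type channels first, raising the flow until drifting cells vanish and biomass levels off without structures tearing. Flush every experimental channel at that rate, for the same time, with medium at 30°C. Return to growth flow and add SYTO 9 with propidium iodide to check that surviving clumps have intact membranes. Choose the number of runs from the variation in these flushed measurements.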